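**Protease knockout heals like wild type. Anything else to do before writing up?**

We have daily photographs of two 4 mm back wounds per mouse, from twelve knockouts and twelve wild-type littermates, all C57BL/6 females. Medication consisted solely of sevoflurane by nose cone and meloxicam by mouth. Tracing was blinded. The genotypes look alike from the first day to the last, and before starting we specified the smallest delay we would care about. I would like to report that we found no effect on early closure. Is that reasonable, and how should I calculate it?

**Best answer**

Curves like yours arise when the genotypes really close at similar rates, or when something in the procedure flattens a difference. Bupivacaine injected into the wound site can do the latter. It can slow the first several days of healing enough to erase a wild-type advantage, even with identical dosing and an unchanged closing date. Not every lab sees slowing, so people who use it should test both genotypes against saline before dismissing a gene.

Your medication was sevoflurane and oral meloxicam. Neither is a local anaesthetic, so that explanation is ruled out and you can analyse the experiment as planned.

First, normalise every wound to its own starting size: f(t) = area(t)/area(0).

Second, average the two wounds within each mouse for each day. Wounds on one animal are not independent, so your sample size is twelve per genotype.

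Third, calculate each mouse's early area under the curve. With daily photographs, this is f(0)/2 + f(1) + f(2) + f(3) + f(4) + f(5)/2. Higher values mean that more of the wound stayed open. Give the full-course value and closure day separately, since late catching up can conceal an early lag.

Fourth, use Welch's t procedure on the early values to get the knockout-minus-wild-type difference and its 95% confidence interval.

Finally, put your prespecified delay on the same scale. If the upper confidence limit falls below it, you have evidence against a delay worth caring about. If the interval covers both zero and that delay, say that you detected no difference but cannot exclude a meaningful one.

Assuming the interval is narrow enough, go ahead with: "Loss of the protease did not meaningfully delay early closure in female C57BL/6 mice under this protocol." List meloxicam in the methods, because systemic analgesics can influence repair, and keep the claim to the background you tested.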